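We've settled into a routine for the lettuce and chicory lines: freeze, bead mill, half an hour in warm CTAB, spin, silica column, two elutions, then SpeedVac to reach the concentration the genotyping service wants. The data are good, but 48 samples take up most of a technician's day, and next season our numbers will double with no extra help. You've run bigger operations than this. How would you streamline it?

I'd move to 96-well format and drop the SpeedVac, keeping the CTAB buffer that already works. Handling individual tubes is probably your biggest cost, and 96 samples in plates should take less time than 48 do now.

Start with elution, since you can test that this week. Elute once in about 50 µl at 65°C after a five minute wait, and reload that eluate if needed. The second elution mostly adds liquid that you then evaporate. Ask the service for its true minimum concentration, too.

Also try lysing for ten minutes at about 25°C (CTAB can precipitate if cold). It's quicker and might raise yield, since heat may release polysaccharides that hinder column binding. That's unproven for your crops and buffer, so compare Qubit yields against warm lysis on about ten split samples per crop.

Next, collect a fixed number of leaf punches straight into racked tubes preloaded with beads, mill whole racks, and use a multichannel pipette to load silica plates. You'll need a centrifuge with deep plate buckets, ideally reaching 4,000 to 6,000 g. Without one, magnetic beads are the better choice, and they're easier to automate later. It's also worth getting a quote for sending leaf directly to the service, which may beat buying equipment for a seasonal job.

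Before switching, genotype about 24 samples prepared both ways, covering both crops. Use tight cap strips, spin before opening to limit cross-contamination, and leave a blank in a different position on each plate so that swaps or rotations show up.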